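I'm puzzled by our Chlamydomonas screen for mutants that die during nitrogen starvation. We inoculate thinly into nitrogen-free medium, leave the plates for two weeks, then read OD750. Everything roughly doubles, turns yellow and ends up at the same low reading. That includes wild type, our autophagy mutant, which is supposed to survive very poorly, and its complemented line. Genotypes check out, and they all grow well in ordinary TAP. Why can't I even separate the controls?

Your readout is almost certainly the problem, because OD750 counts dead cells much like living ones. Doubling once, yellowing and stopping is the normal response to nitrogen starvation, and a mutant that dies afterwards still scatters light. You need to measure regrowth after returning nitrogen.

Try it first with your three controls. Wash mid-log cells twice, resuspend at about a million per mL in nitrogen-free TAP and keep them under steady light. On days 0, 3, 6, 10, 14 and 21, mix well and spot 5 µL of tenfold dilutions onto TAP agar. Score after about a week against each strain's day 0. Then screen at the earliest time when the mutant has collapsed but wild type and the complemented line still recover well.

For the full screen, pin onto TAP agar, or dilute about 1:20 into fresh TAP and read OD750 daily, since a few survivors will eventually catch up. Keep an unstarved replica to exclude slow growers. Evans blue or SYTOX Green staining gives a same-day check on hits, with heat-killed cells as a positive control.

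If the mutant recovers as well as wild type, starve for longer or raise the light, as dim conditions can delay death. And if you still have the two-week plates, spot from them today, because the screen may be recoverable.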